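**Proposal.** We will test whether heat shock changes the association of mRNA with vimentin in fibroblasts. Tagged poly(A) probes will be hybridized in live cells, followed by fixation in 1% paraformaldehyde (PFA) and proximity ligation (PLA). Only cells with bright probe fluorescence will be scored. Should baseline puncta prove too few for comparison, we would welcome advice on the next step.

**Review.** Failed probe delivery would be most people's first explanation, but scoring only brightly labeled cells removes it.

What remains is that the samples are preserved according to the conventions for one member of a pair. An assay requiring both members can lose sensitivity that way, with no warning from either one's image. In this case PFA, the habitual choice for RNA, can undercount contacts with vimentin, perhaps by masking epitopes or obstructing the reaction. With a baseline near background, a real decrease after heat shock would go unseen.

The fallback should be to fix for the protein, as hybridization is over by then. Specify methanol for 10 minutes followed by acetone for 2, conventionally at −20 °C. For vimentin this yields more PLA signal than PFA, even PFA in cytoskeletal buffer, without detectably reducing probe signal. The applicants should measure the gain in their own cells, with untagged-probe controls under both fixations, and choose on puncta per probe volume, because immunofluorescence may show no difference.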